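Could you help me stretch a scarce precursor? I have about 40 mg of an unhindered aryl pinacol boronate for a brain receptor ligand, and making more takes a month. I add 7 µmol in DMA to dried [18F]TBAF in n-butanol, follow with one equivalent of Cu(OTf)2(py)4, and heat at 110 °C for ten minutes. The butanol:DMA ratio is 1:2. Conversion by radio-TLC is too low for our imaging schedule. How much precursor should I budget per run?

Stay at 7 µmol for now, and stir the copper solution with your fluoride in butanol for 5 minutes at room temperature before any boronate goes in. Then add the precursor and heat as before. Adding copper last can forfeit about half your conversion, so a budget based on those runs could be inflated. This effect is not established across substrates, so run each order a few times. If it helps, keep the pre-stir, trim copper and boronate in parallel, and budget the lowest amount that meets your needs.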